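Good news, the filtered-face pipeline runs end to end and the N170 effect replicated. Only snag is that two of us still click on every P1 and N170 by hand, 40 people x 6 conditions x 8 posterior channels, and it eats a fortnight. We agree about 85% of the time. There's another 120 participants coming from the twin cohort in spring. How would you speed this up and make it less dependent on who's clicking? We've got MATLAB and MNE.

I'd replace the clicking with one script, but first plot each condition's grand average by channel. With small, central high-pass faces, O1, Oz and O2 can go negative during P1, so pooling distorts that condition, and a collapsed average can hide it. This varies between labs, so check yours. Measure P1 at PO7 and PO8, provided both peak positively in every condition, and N170 at P7 and P8.

Take mean amplitudes in windows covering every condition's peak, since high-pass P1 may be earlier or later. Start with 60 to 140 ms for P1, extending if needed, and 140 to 190 ms for N170. For latency, use 50% fractional area latency. ERPLAB's Measurement Tool does both in batch.

If you need peaks, low-pass at 30 Hz and use MNE's get_peak with the polarity specified. Flag edge hits, outliers and P1s following the N170, and review only those, blind to condition.

Validate on your existing 40, aiming for an intraclass correlation around 0.9 wherever you two agreed, and confirm that the N170 effect holds. Then freeze the settings before spring. If the twins are children, they'll need later windows and a fresh polarity check, and either way, model family as a random effect.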